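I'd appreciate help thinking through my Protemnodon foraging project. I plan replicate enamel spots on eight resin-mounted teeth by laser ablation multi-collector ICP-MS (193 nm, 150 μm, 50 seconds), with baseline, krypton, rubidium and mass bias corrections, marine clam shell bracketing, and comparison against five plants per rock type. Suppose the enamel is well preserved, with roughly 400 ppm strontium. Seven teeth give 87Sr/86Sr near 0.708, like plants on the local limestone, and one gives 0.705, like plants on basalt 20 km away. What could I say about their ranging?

If I got this wrong while the clam shell looked perfect, I would suspect something carbonate cannot reveal. Ablating phosphate produces calcium and argon phosphorus oxides at mass 87, raising the apparent ratio. Could seven basalt animals then masquerade as limestone animals? That needs a shift of 0.003, whereas at 400 ppm strontium I would expect roughly a few ten-thousandths, perhaps 0.001 with poor tuning. The tooth reading 0.705 at similar concentration also argues against a large shared offset. An apatite standard would measure it.

I also wonder about limestone strontium entering during burial, but most of the original strontium would need replacing, which is unlikely in well-preserved enamel. My remaining concern is geographical: a ratio identifies a substrate, so the inferred range depends on how far matching ground extends.

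I would say that seven teeth are consistent with foraging mainly on local limestone, suggesting limited ranging if that outcrop is small and isotopically distinctive. The eighth records feeding on basalt, implying movement, or transport of the remains, over about 20 km if that is the nearest matching source. I would restrict both claims to the period when the sampled enamel formed.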